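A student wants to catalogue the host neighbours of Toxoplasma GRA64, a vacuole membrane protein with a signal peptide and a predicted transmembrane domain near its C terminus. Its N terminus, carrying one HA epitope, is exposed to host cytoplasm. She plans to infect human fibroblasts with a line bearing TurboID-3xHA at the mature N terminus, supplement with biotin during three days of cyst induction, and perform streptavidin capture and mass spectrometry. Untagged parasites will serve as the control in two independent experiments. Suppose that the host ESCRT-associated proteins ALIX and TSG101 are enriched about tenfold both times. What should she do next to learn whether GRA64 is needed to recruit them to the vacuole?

If she ended up with the wrong answer, the likeliest cause would be treating proximity as recruitment. Untagged parasites lack the ligase, so they cannot show whether ALIX and TSG101 were brought in by GRA64 or by a neighbour. Over three days, bystanders could easily reach tenfold enrichment, and GRA14 is a plausible alternative recruiter. That limits the screen's meaning, but a knockout addresses it directly.

Could the fusion instead have labelled them after lysis or away from the vacuole? Cold, denaturing lysis stops the enzyme, and its position should face host cytoplasm, so this is unlikely to explain the hits. HA and streptavidin staining would confirm the location.

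She should delete GRA64, complement it, and quantify endogenous ALIX and TSG101 at the vacuole membrane by immunofluorescence in parental, knockout and complemented infections. She should use the same cyst induction, compare similarly sized vacuoles and mark the membrane independently. Any biotinylation readout needs TurboID on another vacuole membrane protein, since deleting GRA64 removes her ligase. Loss of recruitment with rescue would show that GRA64 is needed. Unchanged recruitment would show that it is dispensable, and a double knockout with GRA14 would then test redundancy.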